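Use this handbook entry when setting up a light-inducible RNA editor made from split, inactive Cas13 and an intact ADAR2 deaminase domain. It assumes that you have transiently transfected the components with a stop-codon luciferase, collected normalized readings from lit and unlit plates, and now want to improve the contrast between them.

1. Measure the reporter with the deaminase-bearing half and no guide, at matched expression, because overexpressed hyperactive ADAR2 can edit unaided.
2. Subtract reporter-only signal from this reading and from the complete dark reading. Divide the first result by the second to estimate unguided leak, whose share varies between systems.
3. If that share dominates, compare wild-type and hyperactive variants, since E488Q/T490A tends to raise both induction and background. Keep the best light-to-dark ratio with sufficient editing.
4. Adjust guides afterward, because they usually add little leak and shortening them can reduce induction.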